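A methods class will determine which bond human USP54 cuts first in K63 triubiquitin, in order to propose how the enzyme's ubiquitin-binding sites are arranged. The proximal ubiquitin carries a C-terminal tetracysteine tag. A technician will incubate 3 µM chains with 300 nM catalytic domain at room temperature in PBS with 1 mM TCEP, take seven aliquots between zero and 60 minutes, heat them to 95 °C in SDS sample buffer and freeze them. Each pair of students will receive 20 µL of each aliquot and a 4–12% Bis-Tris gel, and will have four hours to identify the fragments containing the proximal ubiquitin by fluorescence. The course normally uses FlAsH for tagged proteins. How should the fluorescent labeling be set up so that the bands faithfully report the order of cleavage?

Cutting the distal bond first gives fluorescent diubiquitin, whereas cutting the proximal bond first gives fluorescent monoubiquitin. Labeling must therefore leave the enzyme's choice undisturbed and detect both products equally.

The obvious arrangement is to label the chains with FlAsH beforehand. That assumes the dye stays attached, as it generally does under mild conditions. Here, however, every aliquot is heated to 95 °C in sample buffer. Arsenic–thiol bonds are exchangeable, so heating risks loss of label, particularly if DTT or mercaptoethanol is present. Residual arsenical or dithiol might also disturb USP54, a zinc-binding cysteine protease.

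A fluorescent maleimide would better withstand heating, but four cysteines invite mixed labeling and self-quenching, and the substrate would need repurifying. Labeling after the reaction avoids these problems. FlAsH recognizes a short motif without needing a folded protein, so it can bind in SDS, and denaturation should make the tag similarly accessible in every fragment. The cysteines may oxidize during heating and storage, but fresh TCEP reverses disulfide formation.

Sensitivity should suffice. Even after twofold dilution, 20 µL contains 1.5 µM × 20 µL = 30 pmol of tag, so 10% conversion gives 3 pmol of product. A short labeling step, an hour of electrophoresis and imaging also fit within the session.

The digest should therefore be run unlabeled and stopped in thiol-free sample buffer, with FlAsH added after thawing. Students should add fresh TCEP to about 5 mM and FlAsH-EDT₂ to about 20 µM, incubate for 30 minutes at room temperature in the dark, load without reboiling and image the unfixed gel. The first cut should be read from the earliest products, because fluorescent diubiquitin can later become monoubiquitin.

Faithful labeling is likely, though untested for this construct. As a precaution, the same gel should then be stained for total protein, to help expose uneven labeling or enzymatic removal of the C-terminal tag.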